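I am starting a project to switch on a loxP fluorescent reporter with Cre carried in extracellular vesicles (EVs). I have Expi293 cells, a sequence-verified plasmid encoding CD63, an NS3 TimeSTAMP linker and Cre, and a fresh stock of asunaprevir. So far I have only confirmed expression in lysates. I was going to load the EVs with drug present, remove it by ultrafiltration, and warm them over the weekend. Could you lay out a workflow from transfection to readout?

Make your working EVs without asunaprevir. Producing them with drug loads the fusion, but washing and a weekend of warming will release almost none of its Cre. Without drug you still get loading, apparently because some fusion reaches the vesicles before the slow cleavage occurs.

1. Set up a main culture that stays drug-free from transfection through purification. Add a small culture in 3 µM asunaprevir as an uncleaved reference, and another expressing unanchored Cre, which should load little or none. Low doses and pulses are untested, so use them only if they outperform no drug.

2. If cloning is practical, also build a version with the Synechocystis DnaB mini-intein, which tends to give more free Cre. Include C1A to block N-terminal cleavage and S155D to favor release.

3. Harvest at around 48 hours, purify, and use or freeze the EVs. With either linker, regard cleavage as finished at isolation. A poor batch calls for new production conditions.

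4. Blot lysates and equal particle numbers for Cre. Expect free protein near 38 kDa and TimeSTAMP fusion near 100 kDa. The cleaved fraction is free/(free + fusion), but select by free Cre per particle, since a well-cleaved prep may contain little protein.

5. Compare aliquots held for 0 and 24 hours at 37 °C in case your construct is an exception. Also add protease with and without detergent. Luminal Cre should be digested only when detergent opens the membrane.

6. Dose reporter cells with and without chloroquine to aid endosomal escape, titrating around 50 µM and watching viability. Read fluorescence at 48 hours, with fusogen-bearing Cre vesicles as a positive control. Intein EVs need chloroquine, and TimeSTAMP delivery remains unproven.

The loading guidance rests on representative blots of CD63 and Cre in HEK293-derived cells, so trust the ranking more than any percentage. Recheck it if you change the cargo, inhibitor, or protease variant.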